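Equal bands on a blot suggest equal activity, yet cells engineered to make the transporter SLC7A11 tend to import less cystine than natural cells with as much protein. Other transporters probably compete for its escort to the membrane. Any measure of input can mislead when a necessary resource has other users.

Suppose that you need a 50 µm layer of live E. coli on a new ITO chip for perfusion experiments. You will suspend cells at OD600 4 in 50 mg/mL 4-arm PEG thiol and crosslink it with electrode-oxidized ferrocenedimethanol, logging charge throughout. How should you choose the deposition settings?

Charge, like band intensity, counts input regardless of what rivals take. Here the cells probably compete with thiols for oxidized mediator, returning it to the electrode unused for crosslinking. Settings chosen by charge alone can thus leave a nearly bare chip. Below about 2 mM mediator, expect little growth as charge accumulates, even with fewer cells.

1. Start at 5 mM and +0.8 V, with cells present and 0.1% of the PEG fluorescently labelled.
2. To find your minimum, test 0.5–5 mM for 10–120 s, plotting rinsed thickness against charge for each concentration.
3. If charge rises while thickness stays flat, add mediator.
4. Once safely above the threshold, tune the time. At 5 mM, try about 40 s.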